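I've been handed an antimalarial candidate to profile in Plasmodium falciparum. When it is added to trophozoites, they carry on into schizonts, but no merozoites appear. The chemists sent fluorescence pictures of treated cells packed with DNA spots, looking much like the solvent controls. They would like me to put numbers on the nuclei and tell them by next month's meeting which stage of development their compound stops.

My first thought is to count their spots, but what would each spot be? Plasmodium separates its chromosomes without opening the nuclear envelope, and the last nuclear division comes with segmentation. These cells never segment. Two spots could easily be sitting in one nucleus, and I would send the chemists after a segmentation target when division had also failed. Better DNA pictures wouldn't reveal a shared envelope.

Above all, then, I need a Giemsa count of nuclear bodies kept apart from the spot count.

I'll make thin smears of treated and solvent cultures every two hours, continuing past control maturation in case the compound merely slows things down. Merozoite formation gets its own column. At the late time point used for the Giemsa comparison, I'll incubate an aliquot in Hoechst 33342 for ten minutes at 37°C and count "Hoechst foci". I'll also compare schizont Hoechst histograms and mean intensities on the cytometer to assess replication.

Both counts need the same bins. A cutoff of ten suits P. berghei, but falciparum makes more merozoites, so I'll use mature controls to choose a top bin that generally requires the final division. I'll begin with 100 schizonts per stain and treatment in each of three independent experiments. Segmented controls should score about the same either way. If they don't, my scoring needs fixing.

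Then I'll compare treated with control, stain by stain. If both counts drop, low DNA points to unfinished replication and normal DNA to poor segregation. If DNA and foci hold up while Giemsa nuclei drop, I'll suspect the final division, whose failure alone should give up to about two foci per nucleus. If everything holds up, segmentation alone is the likely problem.

The support for this comparison is slim and comes from another species, and Giemsa might blur falciparum's crowded nuclei together. I'll show both counts and say "consistent with" until we have electron microscopy of the envelopes.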